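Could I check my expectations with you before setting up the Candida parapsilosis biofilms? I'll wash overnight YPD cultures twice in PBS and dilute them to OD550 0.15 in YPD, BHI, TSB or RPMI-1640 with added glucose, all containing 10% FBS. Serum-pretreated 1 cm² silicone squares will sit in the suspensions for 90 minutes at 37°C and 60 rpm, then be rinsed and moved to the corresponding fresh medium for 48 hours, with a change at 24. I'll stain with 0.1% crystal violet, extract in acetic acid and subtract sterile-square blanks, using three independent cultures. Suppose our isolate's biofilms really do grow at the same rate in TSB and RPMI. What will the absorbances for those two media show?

I'm starting from what crystal violet measures, which is the cells and matrix left on the silicone after washing. Equal growth rates will give equal absorbances if the squares start with similar populations and the resulting biofilms stain similarly.

The starting population deserves a look, because attachment happens in the test media. If twice as many cells stuck in RPMI and growth stayed exponential throughout, that twofold lead would survive to the end. But both sets of squares have the same serum coating, the same washed inoculum and 10% FBS in suspension. Ninety minutes allows little division, and C. parapsilosis doesn't form the true germ tubes that make C. albicans adhesion so sensitive to medium. I'd therefore expect a modest seeding difference. The inoculum is also substantial, roughly a million or more cells per mL, and over 48 hours growth should slow as space and nutrients become limiting, which tends to narrow an early lead. It would probably take a severalfold difference in attachment to leave a large gap.

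I also wonder whether the media could change the dye bound per unit of biomass, through different amounts of matrix or pseudohyphae. That could shift the readings somewhat, but both cells and matrix take up the stain, and I see no particular reason to expect a large bias. Staining of deposited serum and medium components should largely subtract out, provided each blank goes through its corresponding medium.

So I expect similar blank-corrected absorbances for TSB and RPMI, with any gap small relative to the signal, as long as the extracts are within the reader's linear range. Your plan is reasonable for comparing 48-hour biomass. If a clear gap does appear, I'd count the cells recovered from extra squares just after the 90-minute rinse before attributing it to growth rate.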